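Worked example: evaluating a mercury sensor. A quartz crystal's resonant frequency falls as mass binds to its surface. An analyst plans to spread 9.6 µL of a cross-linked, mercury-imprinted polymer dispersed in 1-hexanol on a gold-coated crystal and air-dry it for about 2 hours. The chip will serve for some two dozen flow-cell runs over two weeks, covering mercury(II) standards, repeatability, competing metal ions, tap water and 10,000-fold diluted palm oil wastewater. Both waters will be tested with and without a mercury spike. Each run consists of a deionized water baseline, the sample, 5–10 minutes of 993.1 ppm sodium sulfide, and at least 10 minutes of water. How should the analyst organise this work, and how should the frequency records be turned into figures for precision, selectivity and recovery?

I start with about 8 mg of hexanol, which evaporates slowly, at roughly 2 mg per hour in still air and faster in a draught. Two hours may leave some behind, whose loss would raise the frequency and mask binding. However, water dissolves about 6 mg/mL, so an initial flush to a flat baseline should clear it.

Next I wonder whether the coating will fill up or wear out. Assuming a 10 MHz crystal and a 0.2 cm² electrode, a 100 Hz response represents roughly 90 ng, or 0.5 nmol, of mercury. The wash supplies roughly 4–13 µmol of sulfide per millilitre, depending on hydration of the salt, so it cannot run out. Mercury sulfide could deposit, but excess sulfide near pH 12 favours soluble complexes, and flow carries them away. Total alkaline exposure is only two to four hours, which a cross-linked network should tolerate, and wastewater diluted 10,000-fold brings only a few mg/L of organic matter. Losing 20% of the response would take about 1% per run, which is possible, but I see no particular reason to expect it, and a repeated standard would reveal it.

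I would therefore use the one chip as planned, conditioning it first, then running calibration, repeatability, competing ions, tap water and wastewater. I would pair each unspiked water with its spike, match pH throughout, and repeat a mid-range standard midway and at the end, recalibrating only if it moves beyond its repeatability.

Each response is that run's settled baseline minus the sample frequency at a fixed time, before sulfide. Precision is 100 times the standard deviation divided by the mean of repeated responses. Selectivity is the mercury response divided by each competitor's at equal concentration. Recovery is 100 times the spiked minus unspiked concentration, divided by the concentration added, using the calibration's linear range. For wastewater spiked after dilution, that recovery describes only the diluted matrix.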